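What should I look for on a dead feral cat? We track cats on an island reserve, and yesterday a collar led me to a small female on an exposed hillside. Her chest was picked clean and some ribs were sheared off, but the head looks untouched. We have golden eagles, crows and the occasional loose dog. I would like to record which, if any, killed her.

That untouched head may hold your best evidence. An animal grabbed by an eagle can bite off feathers, and they may stay in its mouth when the injuries have been eaten away. Before handling the head further, note whether the jaws are closed, then check from teeth to throat. Photograph feathers in position, remove them with clean forceps and keep them dry in their own envelope. Expert or DNA identification is essential, because cats catch birds and crows shed feathers.

Now take DNA swabs from wound edges and peel back the skin from head to shoulders, paying most attention to the nape and shoulder tops. Do this even if the skull is sound. Talon holes with bleeding around them indicate an eagle kill, whereas paired canine marks with crushing suggest a dog. Sheared ribs only show feeding, and eagles can shear them.

With eagle feathers in the mouth and no evidence of another killer, record a probable eagle kill. With feeding damage alone, record "undetermined," since finding no feathers proves nothing. This approach comes from sparse Arctic fox evidence and is tentative for cats, so revisit the hillside for tracks and signs of a fight.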